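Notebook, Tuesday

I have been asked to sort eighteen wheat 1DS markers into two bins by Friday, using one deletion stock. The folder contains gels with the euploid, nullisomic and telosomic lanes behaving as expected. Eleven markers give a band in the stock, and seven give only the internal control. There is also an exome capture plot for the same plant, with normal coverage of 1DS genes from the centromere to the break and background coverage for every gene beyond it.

These patterns arise because a chromosome breaks, the end without a centromere is lost, and markers on that end stop amplifying. Reading a band as proximal assumes that the whole end really went. Sometimes a small distal piece reattaches without showing in the banding, as in 4AL-13, and its markers land in the wrong bin.

Could that be happening here? If I had only a published fraction length, I could not tell. I would add two or more lines broken farther out, work out their order from the markers, and accept proximal calls only where all were positive.

But I have gene-by-gene coverage for this plant. A retained piece would show as a cluster of covered genes beyond the break, and there is none. The structure has already been checked far more densely than my eighteen markers could check it, so this stock is enough.

I will enter the eleven positives as proximal and the seven negatives as distal, attach the coverage plot, and send off the table.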